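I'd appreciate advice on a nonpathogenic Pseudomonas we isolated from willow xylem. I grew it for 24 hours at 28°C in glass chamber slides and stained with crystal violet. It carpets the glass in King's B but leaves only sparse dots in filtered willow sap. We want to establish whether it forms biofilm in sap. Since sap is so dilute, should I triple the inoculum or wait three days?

What stands out is that your cells have only bare glass to hold, whereas willow vessels offer cellulose-rich walls. Both of your fixes assume growth is the sole limit, and either could leave you with a false negative. Try a wall-like coating first.

Dissolve sodium carboxymethyl cellulose at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol. Activate with one equivalent of DMTMM for 15 minutes, add 0.7 equivalents of dopamine hydrochloride, and stir for a day in darkness at room temperature. Dialyze for two days against 1% NaCl and three against water, then freeze-dry.

Apply the product at 20 mg/mL, with 20 µL of 1 M NaOH per mL, overnight at 37°C. Rinse three times.

Keeping your inoculum and timing, run treated and untreated chambers in both media, each with a cell-free staining blank. Measure growth and image ten fields per condition. Coverage in sap might increase around sixfold, though that expectation is weakly supported. A gain without extra growth would point to attachment as your bottleneck.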